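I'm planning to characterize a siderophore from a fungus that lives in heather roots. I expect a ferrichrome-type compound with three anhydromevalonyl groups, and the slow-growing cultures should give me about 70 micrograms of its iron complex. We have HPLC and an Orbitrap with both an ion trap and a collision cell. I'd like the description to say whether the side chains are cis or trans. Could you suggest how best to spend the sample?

Take the iron out, then fragment the free ligand alongside desferrirubin (trans) and desferrirhodin (cis). Without iron, the trans standard loses an internal hydroxyornithine while retaining all three acyl groups, and the cis standard mostly sheds acyl groups. The iron complexes don't appear to differ this way, and NMR would need about a milligram.

Recovery is uncertain, so begin with part of your sample. Treat the aqueous complex with 8-hydroxyquinoline for 30 minutes at 60 °C, extract five times with chloroform, and purify the water layer by C18 HPLC.

Isolate [M+H]⁺ in a 1.5 m/z window at a resolving power of 100,000. Average ion-trap CID spectra at 35% relative energy with HCD spectra across 5–75%, treating all three compounds identically.

Subtract each fragment mass from the precursor mass. A strong 130.074 Da loss is hydroxyornithine and points to trans. Take care over 130.063 Da, which is an acyl group plus water. A sparse series of 112.052 Da acyl losses, with little hydroxyornithine loss, suggests cis. Both isomers lose acyl groups, so that alone decides nothing.

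If you doubt the family, hold a portion at pH 12 for an hour at room temperature and then overnight at 4 °C. Survival argues against an ester-linked siderophore, which might also lose hydroxyornithine.

Why the isomers differ is unsettled. Trans chains may permit a rearrangement, or cis chains may leave fast enough to outrun a route available to both. Your standards won't resolve that, and the procedure is the same either way.

The pattern is known on one instrument for these standards and trans epichloënin A, so treat it as something to check for in your compound. If the standards differ clearly and yours matches one, report that geometry provisionally, without claiming it for every chain. Otherwise, leave it unassigned and grow enough for NMR.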